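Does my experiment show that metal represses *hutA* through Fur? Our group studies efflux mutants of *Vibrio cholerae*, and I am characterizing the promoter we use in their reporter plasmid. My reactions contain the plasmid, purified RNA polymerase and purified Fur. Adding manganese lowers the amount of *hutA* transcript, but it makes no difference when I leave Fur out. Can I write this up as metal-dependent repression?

People usually credit Fur when metal lowers *hutA*, and that can fail in efflux mutants growing in LB. There, CpxR raises *hutA* while other Fur targets stay flat. Adding iron or manganese turns Cpx off, as does removing siderophore synthesis, so judging iron status takes several Fur targets and a *cpxR* deletion.

Your reactions use purified proteins, so they contain neither CpxR nor an envelope to stress. Go ahead. Divide the transcript signal with manganese by the signal without it, show that ratio with and without Fur, and report metal-dependent repression.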